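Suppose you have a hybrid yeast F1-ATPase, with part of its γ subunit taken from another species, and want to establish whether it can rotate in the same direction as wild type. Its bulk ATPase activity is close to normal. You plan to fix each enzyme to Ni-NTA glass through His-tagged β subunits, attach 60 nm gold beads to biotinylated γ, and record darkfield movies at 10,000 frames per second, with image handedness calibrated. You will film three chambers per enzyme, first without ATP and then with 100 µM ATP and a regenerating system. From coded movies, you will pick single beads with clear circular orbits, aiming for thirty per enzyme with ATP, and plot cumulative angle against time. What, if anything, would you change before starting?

The aim is to establish whether the hybrid can rotate in the wild-type direction. That requires convincing ATP-dependent rotation of known sign, without needing torque, substeps or the fraction of active molecules. Near-normal bulk activity does not prove that hydrolysis is coupled to rotation, but the bead assay tests this directly.

A reversed sign would be the most damaging error. Image handedness is calibrated, and His tags at the usual amino termini of the β subunits should hold both enzymes with γ pointing away from the glass. Wild type filmed in the same geometry provides a direct reference. An occasional misoriented molecule should not overturn a consistent result across three chambers.

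Undersampling could also reverse the apparent direction. However, even at several hundred revolutions per second, 10,000 frames per second gives more than ten frames per turn. Individual 120 degree steps may be unresolved, but successive frames should rarely differ by half a turn. A 60 nm gold bead scatters strongly with little drag, and 100 µM ATP with regeneration should sustain long runs. Pauses from ADP inhibition would interrupt these without changing their sign.

Choosing clear circular orbits would bias an estimate of how many molecules work, but it is appropriate for asking whether rotation occurs. Circularity favours neither direction, and the movies are coded. A loosely tethered bead might wander around a ring, yet it would not steadily accumulate turns one way, and the recordings without ATP show what such motion looks like.

The foreign segment could weaken the seating of γ and make rotating beads scarcer. That would slow collection and make a negative result hard to interpret, but nothing given suggests it, and it would not undermine clear positive traces. Thirty molecules per enzyme is ample for distinguishing a consistent direction from chance.

I would run the experiment as planned, with no changes. Sustained ATP-dependent slopes with the same sign as wild type would answer the question. I am confident that the design can establish this, and I expect, with somewhat less certainty, that the hybrid will turn counterclockwise as viewed from the membrane side.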